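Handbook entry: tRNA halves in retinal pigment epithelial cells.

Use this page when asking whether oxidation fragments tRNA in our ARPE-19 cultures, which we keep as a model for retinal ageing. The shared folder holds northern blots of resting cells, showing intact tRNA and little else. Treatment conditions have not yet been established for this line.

1. Start from 100 µM menadione for 2 hours, then vary dose and time while watching viability. This is the U2OS condition, and results are inconsistent across labs, so it needs validating here. Menadione is preferred because it both liberates RNases from RNH1 and inhibits the RTCB ligase through oxidation.
2. Do not substitute arsenite or peroxide alone. In U2OS cells, arsenite only liberates RNases, and its cleavage persists in N-acetylcysteine (NAC), so it cannot establish an oxidative cause. Peroxide only inhibits RTCB and can make oxidation look irrelevant.
3. Include vehicle, 5 mM NAC, and NAC with menadione, because loss of the induced halves is the key evidence. Repeat with a non-thiol antioxidant, as NAC can react with the drug directly.
4. Blot for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met to measure yield. Reprobe for precursor tRNA-Tyr fragments, which reveal stalled ligation.
5. Choose a condition that gives both signals. Precursor fragments alone suggest that the RNases are still restrained, while weak halves alone suggest that RTCB is still working.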